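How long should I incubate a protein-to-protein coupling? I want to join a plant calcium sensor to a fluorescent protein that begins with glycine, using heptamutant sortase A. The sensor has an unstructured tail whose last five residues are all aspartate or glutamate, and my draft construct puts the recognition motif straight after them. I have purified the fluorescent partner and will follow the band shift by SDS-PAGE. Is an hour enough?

It may well not be, and I would change the construct before choosing a time. An acidic run directly ahead of the motif can leave coupling unfinished for hours, however exposed the tail is.

Put one glycine between that run and the motif, keeping the usual glycine after the motif too. Under favorable conditions, expect most of the sensor to react in about four hours. If your fusion tolerates extra residues, a ten-residue glycine-serine spacer can bring that down to about half an hour.

Those estimates assume a huge excess of a small peptide, which your fluorescent protein is unlikely to match. Pilot at the partner concentration you can actually supply, at room temperature, and take gel samples every 30 minutes for four hours. Harvest when the fusion band stops growing. Check that sample by intact mass, since hydrolyzed sensor can run close to the starting material, and compare its calcium response with the native sensor's.

The evidence for this effect is narrow, so let your own time course set the schedule.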